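When mouse CD4+ T cells have already been primed by helminth infection, IL-2 plus IL-33 is enough to generate tissue-resident-like Th2 cells carrying ST2, the IL-33 receptor. Standard Th2 polarization with anti-CD3/CD28, IL-4 and anti-IFN-γ lowers both their frequency and number, even when IL-33 is present. The standard approach misleads because it strongly expands cells expressing the Th2 factor GATA3, yet yields almost no ST2 or amphiregulin, a product of tissue Th2 cells. Adding IL-33 helps only slightly.

Anti-CD3/CD28, which mimics antigen stimulation, is the main inhibitory ingredient. It may suppress the ST2 response within each cell, but it could instead cause responsive cells to die or be outgrown. The remedy works either way.

Leave out anti-CD3/CD28, IL-4 and anti-IFN-γ. Collect total CD4+ cells from spleen and mesenteric lymph nodes about two weeks after infection, and seed them at 0.5 million cells/mL in complete RPMI 1640 with 10% FBS. Culture for five days with 100 U/mL human IL-2 and 25 ng/mL IL-33. Expect a mixed culture, with ST2 on a little over half of IL-4-expressing cells. For greater yield, add both IL-25 and TSLP at 25 ng/mL each, although the resulting cells are less well characterized. Adding just one does not improve yield.

This method is established for C57BL/6-background mice after primary Heligmosomoides polygyrus infection, and the inhibition for three days of plate-bound anti-CD3 (5 µg/mL) with soluble anti-CD28 (2 µg/mL). Do not assume that briefer or weaker stimulation is harmless. The cells partly resemble Th2 cells from mesenteric fat, but resemblance does not demonstrate an ability to reside in tissue.

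If your species, priming or stimulation differs, compare IL-2 plus IL-33 with and without your stimulation, alongside IL-2 alone, using at least three donors. Replenish medium and cytokines in all wells. On day five, measure the frequency and total number of live GATA3+ST2+FOXP3− cells. If nothing beats IL-2 alone, check priming, IL-33 activity and ST2 staining first. Otherwise, omit the stimulation if number falls, or if frequency falls and purity matters. If neither falls, you can keep it. This detects inhibition without identifying its cause.

Standard polarization remains right for making ST2-negative Th2 cells from naive cells, which barely respond to IL-33. To measure parasite-specific recall, use antigen and antigen-presenting cells. To obtain tissue-resident-like Th2 cells from infection-primed CD4+ cells, use IL-2 plus IL-33 without anti-CD3/CD28.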